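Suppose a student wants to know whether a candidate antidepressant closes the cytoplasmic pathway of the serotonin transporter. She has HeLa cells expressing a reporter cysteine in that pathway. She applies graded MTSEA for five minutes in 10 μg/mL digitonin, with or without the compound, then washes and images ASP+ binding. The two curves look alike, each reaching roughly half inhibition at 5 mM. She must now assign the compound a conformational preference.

**Question 1. How do curves like these come about?**

MTSEA must enter the cell and then react, and the observed inhibition is the modified fraction multiplied by the fractional loss of binding that modification causes. Entry can be limiting even with millimolar amounts of this nominally permeant reagent. Both curves may therefore mainly reflect how well digitonin opened the cells, concealing a real difference between conformations. She cannot yet conclude that the compound has no preference.

**Question 2. What must she establish before comparing them?**

She must show that detergent no longer limits inhibition. Uptake will not survive permeabilization, so she keeps the binding assay, using 10 μM ASP+, excluding cell interiors, and subtracting the signal left with 10 μM fluoxetine. She tests 1 μM to 5 mM MTSEA for five minutes at digitonin levels spanning zero to more than 25 μg/mL, washes, and normalizes to reagent-free cells at each level.

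She selects the lowest level that gives maximal inhibition with binding preserved. With detergent alone, APP+ accumulation should almost vanish while most ASP+ signal persists at the membrane. Incomplete inhibition is credible only if it plateaus with both variables. She then verifies that the parent without the reporter cysteine reacts negligibly slowly at that level.

**Question 3. How does she then classify the compound?**

She repeats the curves with the compound present only during modification and washes all samples into the same assay buffer. Each rate is k = ln(2)/(t × IC50), with t equal to 300 seconds and IC50 in mol/L. A doubled IC50 thus means a halved rate. Slowing suggests a more closed pathway, while acceleration suggests a more open one. As controls, citalopram should slow the reaction and serotonin with NaCl should speed it. Expect shifts of only around twofold. That expectation rests on one position in one cell line, so her own controls should set the scale.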